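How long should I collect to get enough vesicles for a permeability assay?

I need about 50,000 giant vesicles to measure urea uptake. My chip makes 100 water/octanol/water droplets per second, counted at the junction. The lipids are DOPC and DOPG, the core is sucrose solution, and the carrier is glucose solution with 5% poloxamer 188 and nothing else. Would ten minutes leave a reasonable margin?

That works only if most droplets survive. In glycerol-free solutions, 5% poloxamer can burst them as the octanol detaches. Outcomes range between labs from almost complete loss to reliable survival, and nobody knows why. First run a small dye-loaded, membrane-labelled batch, and base your collection time on intact, filled vesicles recovered per minute. If they burst, try 0.1% w/v poloxamer outside. If oil caps then persist in your salt-free solutions, try confined flow near 1 mm/s, more lipid or DOPG, or a one-minute spin at 2,000 × g. Those fixes rest on one setup, so verify them on yours.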